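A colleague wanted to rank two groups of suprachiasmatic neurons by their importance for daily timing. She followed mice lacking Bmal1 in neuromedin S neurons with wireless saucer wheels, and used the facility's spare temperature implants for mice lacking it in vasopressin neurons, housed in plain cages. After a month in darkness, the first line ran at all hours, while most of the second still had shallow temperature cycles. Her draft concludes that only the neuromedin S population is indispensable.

Review: The instruments alone could produce this ranking. Vasopressin-neuron Bmal1 knockouts usually retain faint home-cage rhythms, but on wheels most become arrhythmic after roughly 10–20 days in darkness. A wheel therefore cannot be treated as a sharper view of the same rhythm.

She should record both lines and their controls with identical equipment for four weeks, then compare the fraction rhythmic by periodogram in equal early and late windows, including the last week. Reports from different labs are mixed, so she should check for the discrepancy by collecting both readouts in each line.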